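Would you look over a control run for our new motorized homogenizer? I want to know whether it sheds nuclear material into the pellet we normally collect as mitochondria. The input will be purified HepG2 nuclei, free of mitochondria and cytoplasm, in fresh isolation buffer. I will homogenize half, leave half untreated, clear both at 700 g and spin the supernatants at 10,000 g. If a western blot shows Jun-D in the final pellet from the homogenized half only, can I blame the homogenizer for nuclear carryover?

Yes, you can. Jun-D misleads when the starting material is whole cells such as HepG2, whose mitochondria contain both Jun-D and c-Jun. Those mitochondria bring the proteins into the final pellet themselves, which is why histone H3 is used to judge such preparations. Your input consists of nuclei alone. Any Jun-D in any tube must have come from them, whatever you normally call that pellet.

Run the experiment as you describe it. Divide the suspension evenly, homogenize one half at the intended setting, and put both halves through the same two spins. Dissolve the final pellets in equal volumes of sample buffer and load equal volumes beside a little of the starting nuclei. Then probe with your Jun-D antibody under your usual conditions.

Your untreated half already accounts for material that comes through from handling and spinning. Report a Jun-D band confined to the homogenized half's pellet as nuclear carryover caused by the homogenizer at that setting.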